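When is identical treatment unfair? Indole protects Pseudomonas bacteria against an antibiotic, but mutations can move the protective dose, possibly by changing the balance between defence and stress. Tested only at its parent's dose, a mutant may seem to have lost protection altogether.

Similarly, chemists may compare light-driven catalysts in a DMSO mixture chosen to dissolve iridium complexes. Deazaflavin oxidises DMSO and so hastens its own breakdown, although it works well in aqueous buffer. Each test is tailored to one contestant and understates another.

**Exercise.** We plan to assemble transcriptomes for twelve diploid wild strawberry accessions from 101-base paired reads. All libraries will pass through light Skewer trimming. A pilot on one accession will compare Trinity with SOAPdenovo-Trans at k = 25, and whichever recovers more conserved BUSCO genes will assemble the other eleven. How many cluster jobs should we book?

**Solution.** The count depends on a pilot that offers different programs just one kind of input, so it partly measures their tolerance of that input. Trimming corresponds to the indole dose or solvent, and SOAPdenovo-Trans to the mutant or deazaflavin. Light trimming gives Trinity a small gain but can cost SOAPdenovo-Trans half its BUSCO recovery at this k. Booking the obvious thirteen jobs could commit every accession to a falsely chosen winner.

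Schedule Rcorrector first. Then prepare a second read set using Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, keeping those settings even if a quarter of the reads disappear. Both assemblers on both sets make four jobs. Add strictly trimmed SOAPdenovo-Trans runs at k = 21 and with multiple k-mers, since either can equal or overtake Trinity. Counting the multiple-k workflow as one longer job, book six pilot jobs and then eleven for production.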